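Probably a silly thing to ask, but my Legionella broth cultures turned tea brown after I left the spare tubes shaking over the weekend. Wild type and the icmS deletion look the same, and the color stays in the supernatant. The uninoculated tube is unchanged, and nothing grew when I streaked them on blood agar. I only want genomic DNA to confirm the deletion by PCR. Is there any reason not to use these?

No, they should be fine for PCR. The brown color is almost certainly pyomelanin, which Legionella pneumophila normally produces in stationary phase when secreted homogentisic acid oxidizes and polymerizes. Seeing it equally in both strains is expected, and your clean medium control and blood agar argue against contamination.

Melanin-like pigments can inhibit polymerases, so pellet 0.5 to 1 mL, remove all the supernatant and wash once or twice in PBS before your usual genomic prep. About 10 ng of DNA per reaction is plenty. Use primers flanking the deletion, with wild type alongside, so that both strains give a band and the size difference confirms the mutant. If neither amplifies, dilute the template tenfold and repeat.

For infections or freezer stocks, start fresh cultures, since viability falls after that long in stationary phase.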